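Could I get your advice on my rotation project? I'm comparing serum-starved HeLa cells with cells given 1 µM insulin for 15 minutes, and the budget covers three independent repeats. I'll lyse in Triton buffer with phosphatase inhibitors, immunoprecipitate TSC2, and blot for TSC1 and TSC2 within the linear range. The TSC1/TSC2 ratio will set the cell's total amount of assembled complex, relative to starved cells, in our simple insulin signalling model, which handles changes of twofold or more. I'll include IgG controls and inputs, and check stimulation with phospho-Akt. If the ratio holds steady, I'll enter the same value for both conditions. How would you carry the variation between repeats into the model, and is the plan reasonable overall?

The plan is reasonable for a model that only responds to twofold changes. Your ratio measures TSC1 bound per recovered TSC2, so it represents total complex only if the amount of TSC2 and its recovery are similar in both conditions. Fifteen minutes leaves little time for synthesis or degradation to shift that amount twofold.

Insulin does move the complex off lysosomes, but Triton should dissolve those membranes, so both pools should reach the lysate. Some protein may remain in the discarded pellet, although a large insulin-dependent shift into or out of it would show in your equally loaded inputs. Likewise, if phosphorylation or 14-3-3 binding hindered capture, you would see less precipitated TSC2 relative to input. Subunits could separate or reassociate after lysis, which I can't exclude, but their association is tight enough that I consider a hidden twofold effect unlikely. IgG controls cover nonspecific binding, and phospho-Akt will distinguish a stable complex from failed stimulation.

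I would expect a fairly steady ratio, since insulin is thought to act mainly on the complex's phosphorylation and location. Equal amounts would therefore not imply equal activity towards Rheb.

For each repeat, divide the insulin ratio by its paired starved ratio and take log2. The 95% interval is the mean of those three values plus or minus 4.3 times their standard error. With a mean near zero, a standard deviation below about 0.4 keeps that interval within twofold in either direction.

Run the experiment as planned. Fix the starved value at one, and if the interval lies between 0.5 and 2 after converting back, enter one for insulin too and rerun the model at both limits. If it extends beyond that range, use the geometric mean with the same sensitivity runs, and report that a twofold change remains possible.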